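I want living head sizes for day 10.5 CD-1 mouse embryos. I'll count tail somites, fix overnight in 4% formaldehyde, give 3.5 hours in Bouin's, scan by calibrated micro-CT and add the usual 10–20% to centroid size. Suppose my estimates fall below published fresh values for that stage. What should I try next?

**Best answer:** All your numbers come from treated tissue, and preservatives can resize soft specimens very consistently. Sturgeon sperm heads, for instance, swell in Diff-Quik stain despite fixation, though nobody knows why. Your suspect is Bouin's, which errs downward and could make normal embryos seem stunted.

It can remove 26–27% of linear head size, more than your allowance covers. Try dividing the raw values by 0.735, with no cube root. Labs disagree, so check by photographing the same embryos submerged before and after fixation, and use your own ratio of fixed to fresh size.

Alternatively, formaldehyde–glutaraldehyde mixtures lose only about 2–8%. Start with 4% formaldehyde and 5% glutaraldehyde overnight, but compare shapes with the fresh photographs, because scanning in air can distort even a correctly sized head.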